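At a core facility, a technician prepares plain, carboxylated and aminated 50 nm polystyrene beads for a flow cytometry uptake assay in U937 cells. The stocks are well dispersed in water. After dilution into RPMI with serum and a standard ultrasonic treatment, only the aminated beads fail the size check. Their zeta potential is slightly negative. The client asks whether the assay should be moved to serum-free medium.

**1. What besides serum could explain the failure?**

The ultrasound itself can aggregate aminated beads in this medium, even when the other surfaces tolerate it.

**2. Doesn't their weak charge make clumping unavoidable?**

It need not happen immediately. With vortexing alone, they generally begin mostly single and cluster over hours.

**3. How should the technician decide?**

Because other lots may behave differently, he should size vortexed and sonicated halves of one fresh dilution immediately, beside a medium blank. If only the sonicated half fails, he should keep the serum and supply freshly vortexed aminated beads.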